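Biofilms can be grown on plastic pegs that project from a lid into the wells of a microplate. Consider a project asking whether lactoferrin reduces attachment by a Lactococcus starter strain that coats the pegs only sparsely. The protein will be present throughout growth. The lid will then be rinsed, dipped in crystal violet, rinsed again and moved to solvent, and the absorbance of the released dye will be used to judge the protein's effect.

The most important decision is whether pegs from sterile medium can serve as blanks. In well assays of the weak biofilm former Photorhabdus laumondii TT01, sterile medium containing PLL lectins leaves more stain than cultures containing the same proteins. Subtraction then produces a negative quantity of biofilm. Where the protein blank is also above the buffer blank, it makes the protein appear inhibitory even though the cultures stain alike. A sparsely coated peg may be open to the same error, so test the blanks before using them.

1. Assign at least three pegs on one lid to each of four conditions: culture with lactoferrin, culture with an equal volume of its buffer, sterile medium with the same lactoferrin dose, and sterile medium with buffer.

2. Carry all pegs through identical incubation, rinsing, staining and elution. Keep liquid depths equal so that the same area is exposed.

3. Turn off automatic blanking, and compare each sterile group's raw absorbance with that of its matching culture. Low, similar sterile readings well beneath the cultures can be handled in the ordinary way.

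4. If either sterile group is clearly higher than its culture, reject it as a blank. The background on a peg cannot be greater than all the dye that peg carries. Replacing negative results with zero merely disguises the error as complete inhibition.

5. In that event, compare lactoferrin cultures with buffer cultures using unsubtracted values. This is a usable test for altered staining, though it should not be presented as a more accurate measurement of attached biomass.

6. Display both sterile groups next to the cultures as interference controls.

With so little growth on each peg, a small effect can escape notice. If the two culture groups are indistinguishable, report that lactoferrin produced no detectable change in staining, and pursue it as an inhibitor only if the treated cultures themselves stain reproducibly less.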